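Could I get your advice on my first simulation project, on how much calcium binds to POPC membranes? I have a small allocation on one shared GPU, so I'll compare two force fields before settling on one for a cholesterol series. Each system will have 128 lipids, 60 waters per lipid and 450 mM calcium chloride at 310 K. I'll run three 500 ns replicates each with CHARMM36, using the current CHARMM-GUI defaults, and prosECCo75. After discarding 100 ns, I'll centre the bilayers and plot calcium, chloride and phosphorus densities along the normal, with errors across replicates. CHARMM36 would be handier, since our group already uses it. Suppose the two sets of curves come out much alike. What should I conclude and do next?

Similar curves would be plausible. Uncorrected CHARMM36 tends to bind calcium too tightly, but current CHARMM-GUI defaults include pair-specific corrections, called NBFIX, that weaken its contacts with phosphate oxygens. prosECCo75 tackles the same problem by scaling charges. You are therefore comparing two models adjusted in the same direction, and agreement would not establish that either gives the true amount.

Your small box could also push them together. About 7,700 waters at 450 mM hold only some 60 calcium ions, so two strongly binding models could both drain the solution and look alike. I doubt that will happen with these parameters, and your plots will show it directly if the calcium plateau in the water falls far below the starting concentration. Slow binding is another risk, although weakened contacts should exchange faster, making three 400 ns windows reasonable for this choice.

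The harder problem is that the two corrections can produce different chemistry at the same depth. A calcium ion beside the phosphates may be directly coordinated in one model, but remain hydrated or paired with chloride in the other. Densities along the normal barely distinguish these states. I cannot say how large the difference will be, but it matters for your series, because cholesterol changes headgroup spacing and could affect an ion bridging lipids differently from one sitting loosely among them.

Conclude only that the models agree on calcium distribution in pure POPC at this concentration. Before spending more GPU time, use your existing trajectories to count the lipid oxygens and chlorides in each calcium's first shell, taking cutoffs from each model's first radial distribution minima. If those counts also broadly agree, use CHARMM36. If its interfacial calcium is mostly chloride-paired or lacks the lipid contacts seen in prosECCo75, choose prosECCo75, whose treatment of screening depends less on individual pair corrections.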